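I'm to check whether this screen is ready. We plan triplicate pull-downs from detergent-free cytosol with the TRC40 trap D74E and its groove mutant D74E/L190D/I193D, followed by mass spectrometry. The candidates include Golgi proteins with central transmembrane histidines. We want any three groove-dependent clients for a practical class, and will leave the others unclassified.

The comparison uses a crippled protein as its zero, and crippled proteins can keep working. A disabled enzyme can still stop yeast growing when overexpressed, probably through leftover activity, making catalysis look irrelevant.

Here, the aspartate mutant loses ordinary clients but holds on to golgins with a central histidine. That may well happen in our screen. To mislead us, though, it needs someone to interpret a failure to drop. We will pick only proteins that do drop, and retention can't put a false name on that list.

So the plan is ready, and needs no opposite-charge mutant. I'll divide each client's signal by its bait's, confirm the clearest losses on blots, and take three.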